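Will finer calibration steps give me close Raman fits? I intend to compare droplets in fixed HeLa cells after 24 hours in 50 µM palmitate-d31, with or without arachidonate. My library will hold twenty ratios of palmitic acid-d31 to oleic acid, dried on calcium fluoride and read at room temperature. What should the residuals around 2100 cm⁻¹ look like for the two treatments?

Best answer: You are relying on a simple mixture to supply every shape that a more complicated material can produce. Closer spacing fills gaps between standards, but it cannot supply a kind of molecular packing that the mixture never adopts. The missing shape turns up as a repeatable pattern in the residuals.

Expect that pattern in the palmitate-only group. Those droplets have an ordered band, narrow and shifted downward, which the fatty acid mixtures fail to reproduce at any ratio tried. Incomplete mixing is the likely reason. With one group wrongly fitted, the size of your arachidonate effect would be unreliable.

Spend the effort on DPPC-d62 and unlabeled DOPC. Although they are phospholipids, their mixtures match nearly the entire range in these cells. Prepare DOPC/DPPC-d62 ratios from 0 to 8 at intervals of 0.5 in chloroform, dry them, and verify agreement across about ten positions each. Palmitate-only droplets should sit near 0, and those rich in unsaturated fat as high as 5–8. Some of the former may peak just below even pure DPPC-d62, so report those as out of range.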